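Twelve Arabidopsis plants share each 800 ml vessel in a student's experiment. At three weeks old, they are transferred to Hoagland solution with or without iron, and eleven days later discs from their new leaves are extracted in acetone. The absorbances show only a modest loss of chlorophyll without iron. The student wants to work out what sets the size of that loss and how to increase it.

Iron starvation induces transporters that also admit manganese and zinc, whose accumulation apparently adds to chlorosis. A vessel of volume V at metal concentration C contains CV, so N plants receive CV/N each per filling. Raising N to exhaust trace iron therefore also rations the metals that promote yellowing, as does diluting both. It follows that C should stay at full Hoagland strength while N falls. Going from twelve plants to two gives 400 ml each and six times the supply. Chlorophyll need not change proportionally, so measure it against equally stocked controls.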